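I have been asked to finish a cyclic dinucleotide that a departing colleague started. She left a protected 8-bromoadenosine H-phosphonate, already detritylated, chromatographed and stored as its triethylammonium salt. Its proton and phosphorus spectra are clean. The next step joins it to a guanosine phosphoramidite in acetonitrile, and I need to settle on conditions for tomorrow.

Although the trityl is gone, I should keep the acid and pyridine treatment. This salt may barely dissolve in acetonitrile, which neither extra pyridinium trifluoroacetate nor ethylthiotetrazole would fix.

I will dissolve it in dichloromethane (12 mL/mmol), add an equal volume of 6% dichloroacetic acid in dichloromethane and 10 equivalents of water, and stir for 10 minutes. Then come 18 equivalents of pyridine, evaporation and three dry acetonitrile co-evaporations, without washing. Leftover pyridinium dichloroacetate probably activates the amidite, so I will add no activator. Precedent is thin, so I will confirm dissolution before coupling.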